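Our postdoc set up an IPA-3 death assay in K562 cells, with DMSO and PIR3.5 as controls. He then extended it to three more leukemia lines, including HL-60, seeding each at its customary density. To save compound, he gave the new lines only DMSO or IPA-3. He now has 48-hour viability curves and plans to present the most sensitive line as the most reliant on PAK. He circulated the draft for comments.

The main gap is that a control checked in K562 says nothing dependable about the other lines. PIR3.5 can be mild in one and kill most cells in another, as should be expected in HL-60 at 20 μM. The reason is unknown and the evidence is narrow, so each line needs its own test.

He should repeat the panel at one density, with DMSO and both compounds at 5, 10 and 20 μM for 48 hours. A harmless isomer argues against shared redox toxicity. A lethal one should be reported, but it supplies neither a background to subtract nor evidence that IPA-3 is nonspecific.

The ranking also confounds sensitivity with exposure, since lines accumulate different amounts and sparse cultures can take up more per cell. He should record IPA-3's own fluorescence in unstained cells at one hour, exciting at 405 nm and collecting at 450 nm, then subtract the untreated mean and divide by diameter cubed.

Any claim of PAK reliance must wait until an independent perturbation lowers phospho-PAK comparably and also kills.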